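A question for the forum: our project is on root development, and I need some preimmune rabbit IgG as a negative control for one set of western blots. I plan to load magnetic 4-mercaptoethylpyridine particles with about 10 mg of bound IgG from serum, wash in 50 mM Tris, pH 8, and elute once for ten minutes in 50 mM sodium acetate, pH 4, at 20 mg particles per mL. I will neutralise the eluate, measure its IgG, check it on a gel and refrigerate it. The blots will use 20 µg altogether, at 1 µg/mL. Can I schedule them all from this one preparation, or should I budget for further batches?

We start with the margin: 10 mg is bound and we need 20 µg, so an overall recovery of 0.2% covers every blot. At 1 µg/mL, that is just 20 mL of working solution.

The likeliest loss is incomplete elution. The ligand releases IgG as its pyridine ring becomes protonated and repels the positively charged antibody, and pH 4 is a normal condition for this. A single ten-minute step could leave a fair amount behind, especially if residual Tris nudges the pH upward. But even a poor recovery of 10% gives us 1 mg, fifty times our requirement, and 1% still gives five times. We would need almost total failure to run short, and the planned IgG measurement would reveal that before any blot began.

Could the eluate be too dilute? We are not given the particle capacity, so let us assume a modest 10 mg of IgG per gram. That means a gram of particles in 50 mL, and 10% recovery gives 20 µg/mL, still twenty times the working concentration. A higher capacity only improves matters.

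Next we consider quality. These particles can carry over albumin and other serum proteins, but the gel will show substantial contamination, and a modest amount matters little in a blocked western. Brief exposure to pH 4 followed by neutralisation is mild for rabbit IgG, which should then keep in the refrigerator over the days or weeks needed for one set of blots. Preimmune IgG might recognise some root proteins, but revealing that background is the purpose of the control, and another batch from the same serum would do the same.

The risk of needing more material is very small. We can schedule all the blots from this one preparation, with no further batches budgeted.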